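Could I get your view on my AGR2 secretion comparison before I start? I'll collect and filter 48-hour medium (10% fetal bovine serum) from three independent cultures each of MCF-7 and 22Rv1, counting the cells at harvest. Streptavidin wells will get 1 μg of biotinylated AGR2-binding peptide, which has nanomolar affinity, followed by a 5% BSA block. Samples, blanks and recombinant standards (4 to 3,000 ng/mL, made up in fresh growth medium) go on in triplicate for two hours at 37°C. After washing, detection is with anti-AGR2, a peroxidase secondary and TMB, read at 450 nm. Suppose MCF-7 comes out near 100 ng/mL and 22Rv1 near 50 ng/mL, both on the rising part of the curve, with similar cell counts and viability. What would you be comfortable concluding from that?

This works as a sandwich assay, with the peptide capturing AGR2 and the antibody reporting how much stays bound. A signal needs both recognition events, and the standards convert it to a concentration. Capture needn't be complete, provided samples and standards behave alike.

AGR2 is about 18 kDa, so your readings correspond to roughly 5.5 and 3 nM. That suits a nanomolar binder presented densely on a surface. A 100 μL sample would contain only about 0.3 to 0.6 pmol, against the several picomoles or more of peptide that a streptavidin well typically holds, and being on the rising part of the curve confirms that you aren't saturating the assay.

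What I'd wonder about most is the medium, since 10% serum could add background or reduce capture, and some media contain free biotin. But your standards are made in growth medium, so they experience essentially the same serum effects, and the blanks account for background. The peptide is already anchored before the samples arrive, and free biotin will displace very little of it in two hours. Spent medium differs somewhat from fresh, but with that much serum in both and a wash before detection, I wouldn't expect this to create a twofold gap.

Could one line simply have more cells, or more dying cells spilling their contents? Your similar counts and viability make either an unlikely explanation for the difference.

So, provided the three cultures of each agree reasonably well, I'd be comfortable saying that both lines release AGR2, and that MCF-7 accumulates about twice as much in its medium over 48 hours under these conditions, both per millilitre and, with equal medium volumes, per cell. I'd average the triplicate wells, treat the cultures as n = 3, and report the concentrations alongside ng per million cells. I'd go ahead as planned.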